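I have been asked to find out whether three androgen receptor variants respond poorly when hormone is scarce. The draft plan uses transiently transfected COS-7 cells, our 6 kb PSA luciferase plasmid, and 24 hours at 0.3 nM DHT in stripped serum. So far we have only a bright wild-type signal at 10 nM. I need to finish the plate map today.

An androgen reporter's dose response depends heavily on its promoter, and can sit far above the range that binding affinity implies. PSA may barely move even at 1 nM, so at 0.3 I would probably be comparing four baselines. I'll favor a tandem-element reporter, which should respond well at 1 nM. Since experience elsewhere is mixed, I'll first run wild type on both plasmids at 0, 0.1, 0.3, 1, 3 and 10 nM. Then I'll compare the variants at the lowest doses that clearly induce wild type.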